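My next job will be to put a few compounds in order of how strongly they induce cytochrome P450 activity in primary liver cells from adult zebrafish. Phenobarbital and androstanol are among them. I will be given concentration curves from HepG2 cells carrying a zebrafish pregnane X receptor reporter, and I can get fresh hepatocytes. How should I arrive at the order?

I must measure each compound's maximum in the hepatocytes themselves and rank on that. The reporter tells me roughly where phenobarbital and androstanol act, but it misorders their ceilings. Phenobarbital looks weaker there, yet yields around twice the testosterone 6β-hydroxylation in liver cells.

I will run full curves over 48 hours with vehicle and viability controls, taking androstanol to about 200 μM and phenobarbital to about 3 mM. Ending at 100 μM would hide most of phenobarbital's effect. Then I will sort the compounds by their highest enzyme activity.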